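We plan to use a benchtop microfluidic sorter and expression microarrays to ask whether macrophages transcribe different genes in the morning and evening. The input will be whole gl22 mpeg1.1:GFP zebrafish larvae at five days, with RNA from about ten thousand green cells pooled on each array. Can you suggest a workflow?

Whatever the instrument, green cells from these larvae include several types besides macrophages, so pooled RNA isn't macrophage-specific. Begin with HCR in situ staining of cells sorted at each hour. Count those positive for *mfap4* and negative for a second-color pool of *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2*, against a threshold chosen beforehand, such as 95%.

Below that, first try also requiring a red *mfap4* reporter. This may not help and could lose subsets, so restain and search the green-only fraction for macrophages. Run arrays if both times pass, and otherwise choose single-cell RNA-seq.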